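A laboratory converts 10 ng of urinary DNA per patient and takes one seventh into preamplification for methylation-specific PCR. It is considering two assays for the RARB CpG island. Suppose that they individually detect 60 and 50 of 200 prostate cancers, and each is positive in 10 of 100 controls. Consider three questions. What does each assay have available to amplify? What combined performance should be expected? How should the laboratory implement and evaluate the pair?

In scarce, fragmented DNA, assays for different regions and strands of an island sample different molecules.

**1. What does each assay have available to amplify?**

Only about 430 copies of each target enter preamplification before losses are counted, and few come from tumor. Breakage separates neighboring regions, recovery may be unequal, and conversion turns the strands into distinct templates. One assay may receive a methylated copy when the other receives none. Neither nested PCR nor a prior rectal exam eliminates this problem. Reasoning that an island is methylated as a unit, so the pair will find barely more than 60 cancers, is therefore likely to undercount.

**2. What combined performance should be expected?**

First assume independence: U = a + b − ab/N = 60 + 50 − 15 = 95. Next, allow for shared shedding with M + k(U − M), where M is the larger count and k is about 0.7. This gives roughly 85 cancers, raising sensitivity from 30% to about 42%.

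For controls, U is 19 and the forecast is about 16. Specificity would fall from 90% to about 84%.

**3. How should the laboratory implement and evaluate the pair?**

It should place short amplicons in separate regions, on opposite strands if practical, and run both on all samples. Either signal makes the island positive, the stronger is retained, and the island counts once in a panel.

Because support for 0.7 is slim and pairs vary widely, a pilot is needed. This must use real urine, whose fragmentation cell line DNA does not reproduce. The pilot's individual counts and combined count C give k = (C − M)/(U − M), and bootstrapping patients gives an interval. The laboratory should keep the second assay if the added cases warrant the added false positives, then recheck its panel threshold against the required specificity.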